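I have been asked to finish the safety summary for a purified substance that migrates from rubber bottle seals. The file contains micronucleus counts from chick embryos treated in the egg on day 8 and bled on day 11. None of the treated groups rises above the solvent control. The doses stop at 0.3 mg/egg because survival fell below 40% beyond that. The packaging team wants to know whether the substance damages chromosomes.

First I need a fresh dose range for a single day-9 application, reaching past 3 mg/egg if it dissolves. With lethality capping exposure below 1 mg/egg, these flat counts could hide a genotoxin. Waiting a day may permit two to ten times more, which only helps if I actually raise the doses. I'll run at least three, with controls, up to the new 40% survival limit, still bleeding on day 11. Daily redosing offers no established detection benefit. Few compounds underpin this approach, so I'll check the tolerance gain in my own eggs.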